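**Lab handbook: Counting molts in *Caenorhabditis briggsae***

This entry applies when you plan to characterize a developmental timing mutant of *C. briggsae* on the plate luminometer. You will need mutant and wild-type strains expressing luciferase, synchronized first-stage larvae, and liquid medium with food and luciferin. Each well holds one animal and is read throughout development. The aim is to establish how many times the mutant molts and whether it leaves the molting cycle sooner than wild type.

Record any steep rise that replaces an expected dip as a suspected defective molt, and inspect that animal's head before interpreting it. In *C. elegans lin-28; lin-46* double mutants in liquid, a rise replacing the fourth dip accompanies failed shedding of the pharyngeal cuticle. The link is established only in that setting, so in *briggsae* it must be checked by microscopy.

1. **Number the molts in order within each trace.** Dips occur because molting larvae stop ingesting luciferin. Mutant stages can lengthen, which makes wild-type clock times a poor guide.

2. **Flag rises and note where they fall.** Suspect failed shedding if a rise takes the place of a dip, and consider vulval bursting if it follows a completed fourth molt. Position alone cannot decide, particularly if the mutant might stop after three molts.

3. **Stop the run after the rise and recover the animals.** Keep each matched to its well and trace. Do not assume that they are dead, and do not substitute worms from agar, since the *elegans* defect appears specific to liquid, though on thin evidence.

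4. **Collect controls from the same assay plate.** Use mutants that dipped normally, or wild type if none did. This shows whether an abnormality goes with the rise.

5. **Score both head and vulva by differential interference contrast microscopy.** Look for old cuticle attached at the mouth, a torn pharynx and vulval rupture. Bursting raises the signal too, and blaming it for every rise can implicate the wrong tissue.

6. **Report completed and attempted molts separately, with the culture conditions.** Three dips followed by a rise with confirmed shedding failure are three completed molts and a defective fourth. A simple dip count would wrongly suggest an early exit from molting.

For traces with clean dips and no unexplained rise, count the dips and use that number.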